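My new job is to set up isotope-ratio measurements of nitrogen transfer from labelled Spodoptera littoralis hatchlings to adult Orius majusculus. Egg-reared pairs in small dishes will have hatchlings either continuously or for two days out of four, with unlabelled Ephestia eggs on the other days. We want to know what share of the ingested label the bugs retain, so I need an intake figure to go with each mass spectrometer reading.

Most people would start by halving the continuous group's intake. But egg meals cut hatchling removal per prey period to around a third, so I could mistake little feeding for poor retention.

I'll offer identical surpluses and count hatchlings removed per living bug under both schedules, subtracting losses from bugless dishes. Continuous hatchling feeding stays as my upper bound, and eggs alternating with no prey will show how bugs fare without hatchlings. Since disappearance doesn't prove ingestion, I'll call retention approximate and calculate it from the counts.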